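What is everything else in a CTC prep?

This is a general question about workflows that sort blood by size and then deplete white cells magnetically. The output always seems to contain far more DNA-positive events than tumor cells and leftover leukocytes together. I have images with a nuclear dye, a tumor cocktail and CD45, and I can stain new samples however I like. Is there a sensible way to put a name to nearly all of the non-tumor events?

Yes, and the most useful addition is a stain for nuclei that no longer have a cell around them. Bare nuclei can account for around half of this background, with erythroblasts a much smaller part. Being large, they pass the size selection. Having no surface antigens, they evade the magnet and stay dark however many lineage antibodies you buy.

**Build the panel around fluorescent concanavalin A.** This lectin recognizes mannose-containing sugars, which the nuclear envelope carries. Include DRAQ5 or another DNA dye, your tumor cocktail, CD45/CD16, glycophorin A, CD41 and brightfield.

**Calibrate it yourself.** Whole cells can bind some lectin, especially once permeabilized. Find a concentration and cutoff that distinguish purposely isolated nuclei from intact cells. If you need fixation, try it after staining and make sure the distinction holds.

**Classify the events without tumor markers.** Each must pass one of these tests and be negative for the other three stains.

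- A bare nucleus binds concanavalin A.
- A leukocyte carries CD45/CD16.
- An erythroblast carries glycophorin A.
- A megakaryocyte has an uninterrupted CD41 border and the right appearance. Spotty CD41 comes from stuck platelets and does not count.

Leave the rest unnamed. Tumor cells lacking your markers could be among them.

**Report and check.** Calculate class count divided by input blood volume, and class count divided by total DNA-positive, tumor-marker-negative events. Look at the bare nuclei in brightfield to make sure cytoplasm is absent, and include identically handled healthy blood. Naming over nine events in ten is achievable. If you are nowhere near that, troubleshoot labeling and gates before expanding the panel.

These rough shares have not been widely verified. Different size cutoffs, red-cell lysis, positive capture or weaker depletion could shift them, and certain patients carry far more erythroblasts. Also, lectin binding says nothing about which cells lost these nuclei or whether that happened during processing.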